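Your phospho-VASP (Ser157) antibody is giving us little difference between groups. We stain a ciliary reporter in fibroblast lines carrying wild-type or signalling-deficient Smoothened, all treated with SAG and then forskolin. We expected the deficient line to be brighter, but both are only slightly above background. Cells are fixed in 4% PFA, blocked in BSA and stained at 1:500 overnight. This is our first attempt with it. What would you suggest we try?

My best bet is weak staining or weak stimulation, since both lines are dim. First treat the deficient line without SAG, comparing vehicle against 10 µM forskolin plus 100 µM IBMX for 15 minutes. Stain at 1:100, 1:250 and 1:500, and blot parallel lysates for phospho-VASP at the reporter's size.

- If the blot responds but cilia stay dim, fix the staining. Permeabilise with 0.2% Triton X-100 for 10 minutes and use a bright far-red secondary. Add fresh PFA immediately after removing the medium, because the phosphate turns over quickly during washes, and include phosphatase inhibitors when blocking.
- If both respond, your original stimulation may have been too weak. Titrate forskolin from 0.1 to 10 µM and compare lines at a submaximal dose, since saturating PKA can mask inhibition by Smoothened.
- If neither responds, try fresh forskolin and check the reporter's tag. Serum-starve confluent cells for 24 hours and confirm that the reporter sits in ARL13B-positive cilia. Endogenous VASP shifting from about 46 to 50 kDa on a total VASP blot confirms that PKA was activated.

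Both lines could also be correctly dim, because a mutant that can't induce Gli1, such as W622A/R632A/R633A, can still suppress this reporter. Evidence on this is mixed, so check by staining Smo-null cells alongside, with SAG and forskolin. If only they are bright, the antibody works and your mutant is probably suppressing. A635S is a better control for impaired suppression.

If staining remains poor, try a brief cold methanol step after PFA, then another clone validated for immunofluorescence. For the real comparison, measure background-subtracted phospho-VASP relative to reporter fluorescence in each cilium, so expression differences don't hide the effect.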